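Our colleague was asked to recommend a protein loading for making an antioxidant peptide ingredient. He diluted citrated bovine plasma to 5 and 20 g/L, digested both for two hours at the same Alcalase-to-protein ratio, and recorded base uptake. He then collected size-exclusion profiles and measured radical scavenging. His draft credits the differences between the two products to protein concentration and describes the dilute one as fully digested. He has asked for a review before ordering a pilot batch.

Diluting one stock and digesting for a fixed time is customary, but it changes the salts and anticoagulant along with the protein. Plasma's small solutes can suppress cleavage by around a third in dilute digests and up to half in concentrated ones. His products may therefore differ because they were cleaved to different extents, and neither can be called fully digested.

He should first dialyse cold plasma against distilled water, with a cutoff near 14 kDa, until the changed water settles at about 1 µS/cm. A fresh protein determination should then set both loadings and their enzyme doses. Running untreated plasma beside each will show how much of the original difference dialysis removes.

Next he should stop the dialysed digests at the same degree of hydrolysis, meaning equal base equivalents per gram of protein at the same pH and temperature, and repeat the size and activity measurements. Equal cleavage can still give different peptides. Higher loading may favour radical scavenging, but support for this is slight, and his matched samples should decide. If the pilot will use untreated plasma, he must confirm the choice in that material.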